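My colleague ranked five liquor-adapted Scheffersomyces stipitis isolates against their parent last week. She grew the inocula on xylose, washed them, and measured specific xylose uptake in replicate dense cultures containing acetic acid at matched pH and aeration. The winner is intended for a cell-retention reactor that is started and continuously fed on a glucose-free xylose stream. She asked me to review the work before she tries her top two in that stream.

Her ranking is suitable for the job. Xylose preculture can mislead when production cells consume glucose first and must then induce xylose metabolism in acid, because it hides differences in how well strains make that transition. This reactor supplies xylose without glucose from startup onward, so its cells stay induced. Fully induced capacity is what matters, and she measured it. Adding glucose-grown inocula would not inform her choice. She should take her top two into the real stream as planned, checking ethanol yield and volumetric rate.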